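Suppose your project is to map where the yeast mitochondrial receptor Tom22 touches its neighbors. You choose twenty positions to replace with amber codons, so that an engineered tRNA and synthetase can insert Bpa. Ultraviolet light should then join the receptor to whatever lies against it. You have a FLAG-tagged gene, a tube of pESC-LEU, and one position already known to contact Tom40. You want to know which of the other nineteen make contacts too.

Your first cloning step belongs at the selectable marker, which most of us never examine. The LEU2 fragment in this vector brought a chromosomal neighbor with it, a leucine tRNA gene starting 463 nucleotides ahead of the start codon. That gene is reported to lower Bpa incorporation severely. Use the vector straight from the tube, and a real contact may give you a lane with no visible cross-link.

So take out the piece between the HpaI and SfoI sites in the tRNA gene, after making sure neither enzyme cuts elsewhere. Both leave blunt ends, which lets you purify the large fragment and simply close it. Sequence across the join and check that the plasmid still rescues growth without leucine. Do this now, and all twenty mutants inherit one repair.

Why does the gene interfere? We don't know the mechanism, and the evidence is qualitative and limited to this vector. You can test it by putting your known contact on both backbones. In any case, believe no negative position until that control gives a shifted band requiring both Bpa and light. And whenever you pick up another LEU2 vector, read the upstream sequence.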